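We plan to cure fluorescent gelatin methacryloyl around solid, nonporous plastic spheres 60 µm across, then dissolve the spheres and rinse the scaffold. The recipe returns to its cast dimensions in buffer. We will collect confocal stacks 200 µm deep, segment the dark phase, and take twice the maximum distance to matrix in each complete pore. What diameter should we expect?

Swelling would ordinarily complicate the prediction, but this gel regains its cast size. The analysis does accept any bright contour as a wall, and judging by contour can admit impostors, as when clumps of matrix-free bacteria are scored as biofilm after viral lysis. For that to shrink a diameter, something bright must lie within the pore. In liquid blends, coarsening can trap matrix droplets there, making one formulation's pores look too small despite correct segmentation.

These pores, however, are occupied by solid plastic until the gelatin has been crosslinked. Liquid matrix cannot enter them, and there is no coarsening stage in which to capture it. The nearest matrix is therefore the true wall.

Expect about 60 µm, within the imaging resolution. Run the calibrated transform directly on the segmented mask, and report the values as largest inscribed diameters.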